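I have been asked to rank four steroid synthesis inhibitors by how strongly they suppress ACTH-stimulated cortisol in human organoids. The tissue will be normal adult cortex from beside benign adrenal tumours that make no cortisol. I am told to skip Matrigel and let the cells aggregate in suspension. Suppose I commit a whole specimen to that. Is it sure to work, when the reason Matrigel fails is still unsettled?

I can rely on it for this tissue, although I cannot promise a particular yield from each donor. Adult human adrenocortical cells in suspension form organoids that survive passaging and secrete more cortisol when given ACTH, which is the response my inhibitors need to act on. In Matrigel they grow adherently, and I would lose most of them at passaging, before I had filled a dose series.

The open question about cause does not affect my choice. The stem cells may divide too little to build organoids from single cells, or attached cells may be recovered poorly. Suspension works in either case, so I need not spend tissue on a Matrigel arm.

My real constraint is time, since expansion slows markedly after about passage three. I should have the compounds ready before the tissue arrives.

I will coat 24-well plates with 1.6% Pluronic F-127 in PBS for 2 hours at room temperature and wash twice with PBS. Then I will seed the whole digest without matrix at 30,000 cells per well and run all four inhibitors by passage three.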